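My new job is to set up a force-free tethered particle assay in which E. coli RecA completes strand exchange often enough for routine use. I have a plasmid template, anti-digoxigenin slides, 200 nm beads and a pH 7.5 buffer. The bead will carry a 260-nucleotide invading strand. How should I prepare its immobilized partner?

Whatever I choose will be a short helix stuck to glass, which another strand must enter. If every base is already paired, entry in that setting is rare, probably because there's no convenient place to start. Simply amplifying the region would give me just such a helix, and a working assay would look broken. Blunt targets yield next to nothing at pH 7.5, and about one tether in twenty encounters at pH 6.5.

I'll therefore build in single-stranded ends. The anchored strand will be the invader's full 260-nucleotide complement, with 5′ digoxigenin. A 186-nucleotide outgoing strand will cover its middle, leaving 37 bases free on either side. After annealing, I'll gel-purify the hybrid to remove uncovered anchor strands. I expect 10–20% of encounters to survive washing, and I'll check that omitting RecA brings this down to about 1%.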